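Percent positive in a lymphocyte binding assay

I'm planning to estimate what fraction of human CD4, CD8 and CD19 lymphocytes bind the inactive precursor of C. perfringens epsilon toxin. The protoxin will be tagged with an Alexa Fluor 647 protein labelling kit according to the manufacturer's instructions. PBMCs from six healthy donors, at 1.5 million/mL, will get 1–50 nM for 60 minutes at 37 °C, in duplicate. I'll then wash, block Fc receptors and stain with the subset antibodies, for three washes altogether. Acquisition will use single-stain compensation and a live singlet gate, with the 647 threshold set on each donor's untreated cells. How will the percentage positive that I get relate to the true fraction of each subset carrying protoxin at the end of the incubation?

The cytometer counts cells whose 647 fluorescence exceeds the untreated background, so the first question is whether that fluorescence represents protoxin. Leftover dye could contribute if it survived purification and then stayed on the cells. However, the kit's purification step removes most free dye, and any remaining reactive ester largely hydrolyses during labelling and storage. Hydrolysed Alexa Fluor 647 is highly charged and water soluble, so it neither crosses intact membranes nor sticks to them appreciably. Even if it amounted to a tenth of the label, it would be present at roughly nanomolar levels before three washes. Dead cells, which take up dyes more readily, are gated out. Free dye should therefore make no meaningful difference.

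The rest of the design supports a direct reading. Each donor's untreated cells account for autofluorescence, compensation handles spillover from the subset antibodies, and singlet gating stops a negative cell being counted with a positive neighbour. As in any washed binding assay, cells with very few or loosely held molecules can fall below the threshold, especially near 1 nM. Keep the washes and staining cold and consistent, average the duplicates, and summarise across the six donors.

Your percentage positive should be a good estimate of the fraction of each subset carrying a detectable amount of protoxin at each concentration. It will be closest where positive cells separate clearly from background, and conservative where staining is dim.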